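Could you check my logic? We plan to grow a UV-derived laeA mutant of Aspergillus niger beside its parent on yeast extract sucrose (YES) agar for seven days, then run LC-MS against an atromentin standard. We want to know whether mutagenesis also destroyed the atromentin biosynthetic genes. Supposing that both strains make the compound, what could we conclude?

You would be reading an unchanged trait under generous conditions, which can make a missing control factor seem unnecessary. That happens with this very compound: A. niger needs LaeA to make atromentin on Czapek yeast autolysate agar, yet manages without it on YES, for unknown reasons.

This misleads, however, only when persistence is taken as evidence about the regulator. You are asking whether the enzymes still work, and they must work for the product to appear, whatever switches them on. The bypass may well occur, and it would leave your answer intact. Use YES as planned, match retention time and mass to the standard, and conclude from the mutant's peak that its pathway remains functional.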